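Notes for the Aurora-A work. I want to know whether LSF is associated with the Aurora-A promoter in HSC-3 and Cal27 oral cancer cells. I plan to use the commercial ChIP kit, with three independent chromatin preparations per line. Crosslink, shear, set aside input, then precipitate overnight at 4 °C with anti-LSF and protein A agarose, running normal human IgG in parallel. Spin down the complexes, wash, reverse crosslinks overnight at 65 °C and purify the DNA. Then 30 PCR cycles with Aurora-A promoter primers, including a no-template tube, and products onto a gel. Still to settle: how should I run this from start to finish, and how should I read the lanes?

The main question is whether 30 cycles will saturate and hide enrichment. Roughly, a million cells supply two to three million promoter copies. With a twenty-fifth of each eluate per PCR, a 1% input gives about 1,000 copies, a successful precipitation 100 to 1,000, and background 10 to 100. Thirty cycles at realistic efficiency turn 1,000 copies into tens of nanograms and ten into less than one. That is a useful gel range, although much more template would compress the differences.

Antibody capture is the other concern. The beads have ample capacity for a few micrograms, but protein A binds mouse IgG1 and goat IgG poorly, so use protein G for those. Human IgG binds well and gives a reasonable bead background, though IgG matching your antibody's species is better.

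Fix in 1% formaldehyde for ten minutes, quench with glycine, and shear to about 200 to 500 bp. Reserve 1% input, preclear, and precipitate equal chromatin with 2 to 5 µg of each antibody. Wash, elute, reverse crosslinks alongside the input, treat with RNase and proteinase K, and purify. Amplify 100 to 200 bp spanning the candidate site, including input dilutions to confirm that bands track template, and a distant unbound region to check specificity.

Expect an input band and an empty no-template lane. An anti-LSF band clearly stronger than IgG in all three preparations, without similar enrichment at the distant region, supports promoter association in that line, whether direct or through partners. Two equally strong bands call for fewer cycles or qPCR, while an input band alone means no association was detected.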